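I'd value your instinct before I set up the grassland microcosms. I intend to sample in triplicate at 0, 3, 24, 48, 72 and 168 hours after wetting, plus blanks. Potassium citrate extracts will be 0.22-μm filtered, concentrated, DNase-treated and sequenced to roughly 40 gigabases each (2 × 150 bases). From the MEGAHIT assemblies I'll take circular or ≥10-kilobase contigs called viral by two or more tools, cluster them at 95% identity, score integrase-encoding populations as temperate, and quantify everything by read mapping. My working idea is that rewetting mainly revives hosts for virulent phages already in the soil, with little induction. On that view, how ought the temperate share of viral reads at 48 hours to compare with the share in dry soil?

I start with what these reads represent. Filtration removes most cells and DNase removes exposed DNA, so I am mainly counting packaged genomes in extracellular particles. Prophages copied inside growing hosts contribute almost nothing unless they are released. The temperate share is therefore a fraction of the free virion pool, and it can fall even if no temperate particle disappears.

My first worry is that a 10-kilobase fragment of a temperate genome can easily lack its integrase and be scored as virulent. That probably happens often enough to understate the share considerably. However, with one clustered reference set for all samples, each population keeps its label throughout. Missing a similar fraction at each time lowers the curve while preserving its direction. To erase a real decline, detection would have to become much better among the temperate populations abundant at 48 hours. Better assembly of abundant genomes could do a little of that, but probably not enough to offset a substantial virulent bloom. Checking the trend among circular genomes would help.

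I also wonder whether something else could give the same signal. Free temperate phages can infect revived hosts and grow lytically without any induction, which would soften the decline. They would have to multiply as much as the virulent phages to abolish it, and that runs against your premise. If virulent phages did not dominate the response, I would expect a flat or rising share, with widespread induction favouring a rise.

On your view, then, the temperate share at 48 hours should be lower than in dry soil, because new virulent particles dilute it. As a rough illustration, a 20% share becomes about 5% if the other virions increase fivefold while temperate numbers hold steady. Such a fall would support your idea, although it would not show that induction was absent or that temperate particles declined in absolute number.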